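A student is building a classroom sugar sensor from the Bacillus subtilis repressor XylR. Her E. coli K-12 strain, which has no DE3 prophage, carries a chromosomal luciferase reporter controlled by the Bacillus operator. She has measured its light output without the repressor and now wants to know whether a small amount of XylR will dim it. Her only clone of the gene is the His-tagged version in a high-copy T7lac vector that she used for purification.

**1. Does she need a new construct before testing?**

Probably not. Although the strain lacks T7 RNA polymerase, a high-copy T7lac plasmid can still supply modest amounts of protein that rise with IPTG. Moving the gene first could waste about a week.

**2. How should she find a working dose?**

She should transform the clone she has and grow cultures with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. She then harvests at OD600 0.6 and immunoblots for the tag, normalizing to total protein. A low dose that gives a reproducible band is a sensible choice. Light output should be compared with empty vector at that same dose, because uninduced cells may already contain repressor and IPTG itself might affect the reading.

**3. What would justify cloning after all?**

Support for this approach is narrow, so her own blot must decide. Absent or unresponsive protein calls for a promoter that E. coli recognizes. A need to switch the repressor fully off calls for a tightly regulated low-copy or chromosomal construct.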